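When is an untreated well already treated? Human platelet lysate, a culture supplement, can activate interferon signalling in glioblastoma cells through an unidentified ingredient. Compounds that trigger the same pathway then probably look weaker than they are. Any environment that duplicates a treatment can obscure it.

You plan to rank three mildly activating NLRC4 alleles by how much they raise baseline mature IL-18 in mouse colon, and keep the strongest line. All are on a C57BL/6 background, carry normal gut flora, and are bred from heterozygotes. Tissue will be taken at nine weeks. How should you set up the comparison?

Here too, something shared by all groups feeds the readout, which tends to compress differences.

| Role | Culture | Mouse |
|---|---|---|
| Tested input | Compound | Mutation |
| Existing input | Platelet lysate | Commensals |
| Raised control | Untreated well | Wild-type colon |

Microbially induced IL-18 could make all three alleles look inert, leaving you to rank noise. Masking is the likely explanation for such overlap, though unproven.

Compare each line's homozygotes with wild-type littermates germ-free, where the background nearly disappears and mutation-driven IL-18 can persist. Unlike a medium change, this takes months, so first check serum IL-18 to help justify it. Retain specific-pathogen-free groups, since an allele might need microbial ligands. Verify low IL-18 in germ-free wild types, then rank the mutant-minus-wild-type differences within each housing, confirming cleavage by blot.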